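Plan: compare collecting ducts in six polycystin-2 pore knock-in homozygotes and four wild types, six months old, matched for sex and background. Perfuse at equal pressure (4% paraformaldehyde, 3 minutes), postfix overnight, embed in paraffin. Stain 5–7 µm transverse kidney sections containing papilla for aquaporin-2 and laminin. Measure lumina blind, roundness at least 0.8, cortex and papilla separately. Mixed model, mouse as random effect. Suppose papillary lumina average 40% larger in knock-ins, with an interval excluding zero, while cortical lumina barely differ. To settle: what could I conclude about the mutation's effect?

The conclusion would be that the homozygous mutation enlarges papillary collecting duct lumina at six months, by an estimated 40%, with no clear change in the cortex. If the measure is area, that corresponds to a diameter roughly 18% greater.

The design supports attributing this to genotype. Age, sex and background are matched, aquaporin-2 identifies the segment, and scoring is blind. The mixed model accounts for ducts being clustered within ten animals, so the interval already reflects the small number of mice.

Could preparation have produced the difference? Perfusion holds lumina open and paraffin processing shrinks tissue, but both groups get the same pressure and processing, and a general difference in fixation should show in the cortex too. Oblique cuts also inflate area. However, with roundness taken as the ratio of minor to major axis, the 0.8 cutoff limits that inflation to 25% for a cylindrical duct. Even if every knock-in duct were cut at the limit and every wild-type duct squarely, it would fall short of 40%, and in practice both groups will have a similar mix of angles.

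Report both regional estimates with their intervals and plot the mean for each mouse. The cortical interval will show how large a change there remains compatible with the data. Describe the finding as papillary collecting duct dilation, consistent with a role for the polycystin-2 pore in controlling lumen size.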